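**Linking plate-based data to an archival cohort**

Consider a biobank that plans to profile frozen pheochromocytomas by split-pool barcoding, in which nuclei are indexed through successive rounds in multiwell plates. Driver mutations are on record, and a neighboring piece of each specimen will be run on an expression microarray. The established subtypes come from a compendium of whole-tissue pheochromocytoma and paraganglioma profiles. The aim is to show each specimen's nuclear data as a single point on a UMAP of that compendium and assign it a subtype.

Most analysts would first pool every nucleus from a specimen, reasoning that the reference is whole tissue. This generally works. However, stromal and immune cells can supply up to about three quarters of the nuclei, and normal counts sometimes carry the pooled profile away from its bulk partner. Pooling only neoplastic nuclei restores the pairing. Since experience differs among laboratories, both pools should be prepared and tested against the arrays.

Begin by annotating neoplastic nuclei with markers and verifying them by inferred copy number. Produce two summed profiles per specimen, one complete and one neoplastic-only. Quantile-normalize each collection to the compendium's target distribution.

Next, remove the platform difference. Model each compendium gene on batch and driver genotype, assigning zero weight to samples whose genotype is unknown or which lie in the cluster with adrenal cortex admixture. Within each new collection, calculate and subtract the following for every gene:

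offset = mean(expression − reference coefficient for that sample's genotype)

Retain compendium genes with complete data whose coefficient of variation exceeds the median by more than 3 median absolute deviations. Where a new profile lacks one, supply the mean from its 15 closest bulk samples by cosine distance. Mean-center the data.

A suitable reference embedding uses uwot with n_neighbors = 15, min_dist = 0.1, n_epochs = 1000, metric = "cosine" and nn_method = "annoy". Hold it fixed, add the new profiles with `umap_transform`, and take provisional subtypes from the surrounding bulk samples.

Finally, tabulate whether each profile shares the subtype of its own array, and how strongly the two correlate. Equal performance permits either pool. Where one performs better across the specimens, adopt it for the biobank's assignments.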